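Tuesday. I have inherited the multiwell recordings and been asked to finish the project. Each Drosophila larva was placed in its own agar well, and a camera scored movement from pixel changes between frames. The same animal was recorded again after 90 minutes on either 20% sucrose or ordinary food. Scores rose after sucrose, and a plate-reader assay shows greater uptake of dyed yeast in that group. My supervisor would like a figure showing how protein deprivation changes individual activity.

Using each larva as its own baseline handles individual variation, but it cannot separate two things that change together. The sucrose works out to 200 g/L over 342 g/mol, or 0.58 M, so these animals were probably losing water while going without protein. I should expect about double the normal drinking. The dye supports a protein appetite, but I cannot borrow it to explain activity.

What I need most is a fresh run with a third recording. After sucrose, I will assign larvae at random to 15 minutes on plain water or 15 more on sucrose, keeping fed animals on the same schedule. Crawling normally returns to about fed levels with water alone. If my scores do too, that points to water balance, and anything left might be nutritional. Pixel changes also pick up head sweeps, which may behave differently, so I will check some actual tracks. Yeast uptake gets its own water rescue in siblings.

I must also ask how the plates were loaded. Larvae waiting in a water drop could recover before recording, so each will get the same quick rinse.

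Next I need a group starved on wet paper for 90 minutes. They should also move faster and straighter, without being thirsty, and settle after 15 minutes of food. I will measure drinking and yeast uptake across all three diets, expecting extra yeast in both deprived groups and extra water only after sucrose. Ordinary food would be a poor appetite test because sugar-fed larvae lose interest in sugar.

Two more dishes complete the design. Complete food containing 20% sucrose should leave yeast uptake normal, tying that appetite to missing protein. Sucralose at similar osmolarity should raise movement, though that is only supportive because it starves them too. I will stagger the dishes to keep exposures equal and far short of five hours, after which larvae start dying.

Even then, dehydration is an inference, and I cannot exclude hunger or raised hemolymph glucose. For now, my legend will say that activity may reflect osmotic thirst, possibly with protein hunger, and that these recordings cannot separate them. Yeast goes in its own panel.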